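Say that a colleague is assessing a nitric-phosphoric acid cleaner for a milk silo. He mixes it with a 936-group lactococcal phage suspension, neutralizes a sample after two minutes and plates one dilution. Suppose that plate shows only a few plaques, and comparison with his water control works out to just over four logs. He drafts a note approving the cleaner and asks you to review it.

The approval is premature. One product of this acid type is known to give erratic plaque counts, so his low plate might not represent survival.

Ask him to confirm that phage added to neutralized cleaner plates as well as phage added to water, improving neutralization if it doesn't. He should then titer successive dilutions at 2, 10, 20 and 30 minutes. Agreement justifies a log reduction in plaque-forming units. With rebounds or mismatches exceeding control variation, he should state only minimum survival, using the highest well-supported titer. If that clearly exceeds 0.01% of the control, reject the treatment.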